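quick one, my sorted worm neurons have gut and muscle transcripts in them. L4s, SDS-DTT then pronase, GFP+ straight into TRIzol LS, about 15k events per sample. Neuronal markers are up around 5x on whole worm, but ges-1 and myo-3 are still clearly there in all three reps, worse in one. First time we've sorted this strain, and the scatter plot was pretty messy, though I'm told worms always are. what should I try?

Most likely you're sorting gut and muscle fragments along with the neurons, either stuck to them or passing as GFP-positive through autofluorescence. Some carryover is normal, but I'd tighten the gates first.

- Plot GFP against a neighbouring channel such as PE and exclude the autofluorescent diagonal, using identically prepared N2 L4s to set the gate. Add DAPI to exclude dead cells, gate singlets and use purity mode.
- If clumps remain, check the pronase digest under the microscope every few minutes while pipetting, then pass the cells through a 5 µm filter. Keep SDS-DTT to about four minutes, since longer damages cells.
- Free RNA also travels in each droplet, straight into your TRIzol. Add two cold washes and keep the suspension dilute and on ice.

To tell these apart, sort a few hundred events onto a slide. Granules or clumps point to gating or digestion, while clean single neurons point to free RNA, which you can check by qPCR on a matched volume of cell-free supernatant. Since the strain is new to you, also look for faint gut or muscle GFP in intact worms. Reporters with the unc-54 3′ UTR often leak in the posterior gut, which would call for another reporter or a second colour.

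If some background persists, sequence an all-cell sort from each prep as your reference and check hits against CeNGEN.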